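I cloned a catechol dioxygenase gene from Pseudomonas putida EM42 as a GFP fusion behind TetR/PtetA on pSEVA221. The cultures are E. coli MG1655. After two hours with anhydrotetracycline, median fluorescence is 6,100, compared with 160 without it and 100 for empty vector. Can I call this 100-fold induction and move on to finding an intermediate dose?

Yes. The time to worry is when this cassette is moved into P. putida, where it can be almost fully active without inducer, even at low copy number. Labs get mixed results with Tet designs in that species, so you would retest your exact plasmid after such a move. Here only the cloned gene comes from P. putida. Your host is E. coli, where the cassette regulates normally. Your calculation holds: (6,100 − 100)/(160 − 100) = 100. Run an ordinary dilution series of inducer and choose the dose that gives your target level.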